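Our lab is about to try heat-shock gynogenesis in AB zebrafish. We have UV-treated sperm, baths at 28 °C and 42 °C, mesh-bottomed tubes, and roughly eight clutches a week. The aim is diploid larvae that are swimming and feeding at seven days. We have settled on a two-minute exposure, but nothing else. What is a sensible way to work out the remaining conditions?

You will be tuning a stressful step whose first visible effect comes within an hour, while the result you care about takes a week. It is tempting to optimize the quick readout in such cases. But effectiveness and tolerance can have different optima, especially when the material passes through several states within minutes.

Your quick readout is stalled cleavage. Maximizing it could lock you into a start time that fills dishes with diploids that never swim.

Their prospects depend on the stage you heat, and neither the number of stalls nor which division is missed will tell you. The most forgiving stage lasts about two minutes, between pronuclear fusion and first prophase. This is an unexplained observation with limited data behind it, so take 18 minutes, between the published 13 and 22, as your default and calibrate. Fix unshocked embryos every two minutes from 10 to 30, staining DNA, α-tubulin and γ-tubulin to locate fusion's end. Shock siblings at equally fine intervals around it, including the published times. Sort clean stalls at 35–45 and 50–60 minutes, then compare one-day morphology and seven-day swim bladders per embryo treated.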